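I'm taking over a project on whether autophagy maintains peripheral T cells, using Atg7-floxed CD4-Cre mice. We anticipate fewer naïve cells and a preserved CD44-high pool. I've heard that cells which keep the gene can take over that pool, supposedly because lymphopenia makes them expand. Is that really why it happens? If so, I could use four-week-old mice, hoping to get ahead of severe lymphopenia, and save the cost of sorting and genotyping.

Only part of the explanation is known. Undeleted cells gain ground when mutants fail to persist or compete. For Zfx deletion, mutants are known to persist and divide poorly in vivo. Lymphopenia might be the signal that makes escapees expand and turn CD44-high, but that step has not been demonstrated, so I can't build a shortcut on it.

What does settle my choice is that escapees can fill the CD44-high compartment in young mice, in both CD4 and CD8 cells, even when CD44-high frequencies look normal. Counting them as mutants would lead me to say that memory cells manage without autophagy.

I'll pay for the sort. At whichever age we analyze, I'll collect naïve, CD62L−CD44+ and CD62L+CD44+ cells of each lineage and distinguish floxed from deleted Atg7 by genomic PCR. Fully deleted fractions can be read as usual. In mixed ones, I'll measure the undeleted portion and remove it from the totals. Where intact cells have taken over, I'll conclude that Atg7-deficient cells failed to hold their place.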